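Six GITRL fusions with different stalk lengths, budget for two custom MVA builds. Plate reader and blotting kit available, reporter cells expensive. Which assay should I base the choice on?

Base the choice on the GITR reporter assay, run on candidates that pass a blot, and save some cells to compare the two finished viruses. Stalk length can affect assembly and receptor clustering, so the strongest band or binding signal may not identify the best agonist.

1. Infect BHK-21 cells with parental MVA at an MOI of 2 to 5, then transfect 1 to 2 µg of each transfer plasmid per well of a six-well plate. Do two independent transfections, include an empty plasmid, and harvest at 24 to 48 h.
2. Assuming the fusions are secreted, blot the supernatants under reducing and non-reducing conditions. Drop only those that are absent or badly cleaved, and estimate relative amounts of the rest.
3. Deplete virus with a 0.1 µm filter, then test four fivefold dilutions, starting at 1:4, without a crosslinker unless your final application has one. Even all six constructs from both transfections take only 48 wells. That leaves room on one plate for matched empty-plasmid supernatant, medium and a known agonist. Check that the reporter's GITR matches your ligand's species.
4. Rank by activity per volume of supernatant, using dilutions below saturation. This combines yield and potency, though yield may change in the virus. The blot will tell you which of the two explains a high score.
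5. Build the winner and a structurally different, active runner-up. If several are within about twofold, favour clean, uncleaved products. If the stalks are surfactant protein D collagen repeats, make one build your best active collagen-free design even if it ranks lower, adding one with a flexible linker to the screen if needed. Collagen-containing versions can screen well yet express poorly from the vaccinia genome, so two could fail together, though this is untested for GITRL or MVA.

If even one reporter plate is too costly and you have primary T cells, use suboptimal anti-CD3 with an IL-2 or IFN-γ ELISA, ideally with two or three donors. A GITR-Fc binding ELISA is the last resort, since it confirms folding but cannot show signalling.

Before ordering, silently remove any vaccinia early terminators (T5NT) from both inserts. Plasmid screens mostly report late transcription, which ignores these signals, so a screening winner can disappoint as a finished virus. Freeze some screening supernatant as a benchmark for the two builds, and choose between them by activity per volume at matched MOI and harvest time.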